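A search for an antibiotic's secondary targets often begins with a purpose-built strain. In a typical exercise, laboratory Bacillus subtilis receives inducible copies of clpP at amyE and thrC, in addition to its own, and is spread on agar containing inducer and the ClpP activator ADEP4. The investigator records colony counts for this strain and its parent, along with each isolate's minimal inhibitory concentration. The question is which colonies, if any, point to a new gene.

Such colonies can arise from a single missense mutation in any clpP copy. Poorly assembling subunits sequester normal ones in inactive rings, so three copies may yield as many colonies as one. Resistance then tracks the mutant copy's share of the protein, and drug induction can make the native share overwhelming.

Estimate those shares by immunoblotting both strains with and without inducer, in the drug's presence and absence. Tentatively attribute high resistance to the strongest locus and intermediate resistance to weaker ones. Because the evidence for this rule is sparse, sequence each copy and promoter separately. Only fully intact isolates are candidates for new genes.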